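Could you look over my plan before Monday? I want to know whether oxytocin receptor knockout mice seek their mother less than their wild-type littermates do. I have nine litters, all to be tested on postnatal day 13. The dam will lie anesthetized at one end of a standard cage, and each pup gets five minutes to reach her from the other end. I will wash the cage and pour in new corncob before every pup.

Change the floor before you start. On entirely clean bedding, most pups this age may freeze despite their mother's scent, so both genotypes could time out and look alike.

Save soiled bedding from each litter's own cage. For every pup, wash and dry the test cage, mix 30 cc of that bedding with 100 cc of clean corncob, and spread it evenly so the whole floor smells familiar. This ratio is only a working starting point, so first confirm that most spare wild-type pups from several litters set off and reach the dam.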